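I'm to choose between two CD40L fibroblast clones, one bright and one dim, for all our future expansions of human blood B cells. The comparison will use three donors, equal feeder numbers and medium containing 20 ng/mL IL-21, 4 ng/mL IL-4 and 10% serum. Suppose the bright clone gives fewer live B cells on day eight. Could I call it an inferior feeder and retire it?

I'd be ranking two options against a single background, then applying the ranking everywhere. That fails when something in the background changes how the options perform.

My background includes IL-4, and the options differ in CD40L. The bright clone could lose because of that pairing, whose mechanism is unproven, and I'd discard a good feeder while keeping the ingredient responsible.

What is known is that IL-4, even at 1 ng/mL, can lower viability and yield in IL-21 cultures, and more so with high CD40L. I'll therefore compare both clones with and without it, recording viability and absolute live counts. The viability gap should close when it is absent. If so, routine expansions will get IL-21 alone on whichever clone yields more, and I'll keep the dim one, at about 4,000 per 1,000 B cells, for early harvests of IgE cultures.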